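Read hastily, weak DNA binding by the Orc4-R267A mutant says that the origin recognition complex must hydrolyse ATP to bind well. In fact, the mutation separately impairs binding under stringent conditions. Normal complex binds well with a slowly hydrolysed ATP analogue.

The regulator YAP offers another example. A mutation chosen to detach its partner TEAD also weakens association with SRF, so TEAD can seem essential for responses that don't need it. Each supposedly selective variant carries a second defect.

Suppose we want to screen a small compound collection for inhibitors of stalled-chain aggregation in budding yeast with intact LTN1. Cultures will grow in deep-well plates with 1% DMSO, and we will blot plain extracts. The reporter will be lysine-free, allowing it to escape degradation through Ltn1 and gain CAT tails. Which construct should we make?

This plan also depends on a variant losing exactly one ability, although a protein's abilities rest on overlapping parts. Here the targeted loss is ubiquitylation, and the second defect can be low carrier abundance. Instead of a false requirement, we would get blank controls and miss every inhibitor.

Lysine-free GFP accumulates poorly, possibly because it misfolds. Behind it, rare arginine codons produce tails but no aggregates visible in plain extracts. The following design aggregates conspicuously, although carrier and stall have not been tested separately.

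1. Choose HA-tagged Protein A ZZ, changing all lysines to arginine with yeast-preferred codons. Keep the tag and junctions lysine-free.
2. Append a hammerhead ribozyme and in-frame GFP without an intervening stop.
3. Require similar bands from stop-codon controls with and without lysines.
4. Confirm an aggregate smear in DMSO-only cultures before adding any compound.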